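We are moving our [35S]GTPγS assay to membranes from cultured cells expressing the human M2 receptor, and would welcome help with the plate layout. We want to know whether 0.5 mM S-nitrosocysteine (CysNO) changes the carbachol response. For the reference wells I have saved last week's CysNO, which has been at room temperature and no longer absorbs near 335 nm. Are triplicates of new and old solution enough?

More replicates will not help until you know what the old solution does. Its spectrum shows that CysNO has gone, but the remaining products may be active. In brain sections, aged CysNO can almost eliminate agonist responses, whereas fresh CysNO strengthens muscarinic ones. Whether membranes behave similarly is unsettled, so let your plate answer that.

1. Assign wells to no treatment, pH-matched vehicle, newly made donor and last week's stock, each with and without carbachol. Pretreat in the dark with 1 mM EDTA and no dithiothreitol.
2. Subtract each condition's own basal counts, then express the difference as a percentage of the untreated difference.
3. Try the old stock on other receptors too, ideally including adenosine A1 membranes. Inhibition everywhere points to nonspecific interference. Accept it as a reference only if it changes nothing.
4. Establish specificity independently. Adding 1 mM dithiothreitol with the radioligand should cancel the fresh donor's effect. Freshly prepared S-nitrosoglutathione should mimic it, while nitroprusside and 8-bromo-cGMP should not, if the action is particular to S-nitrosothiols.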